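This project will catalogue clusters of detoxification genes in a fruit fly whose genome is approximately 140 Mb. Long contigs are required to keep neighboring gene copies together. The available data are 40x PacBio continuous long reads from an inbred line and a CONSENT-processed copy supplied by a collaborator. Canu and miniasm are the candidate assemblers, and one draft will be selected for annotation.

Continuous long reads come from roughly single passes over DNA molecules, so they carry frequent errors, which correctors remove imperfectly. Canu will receive raw reads and correct them itself, because CONSENT output that suits miniasm can cut Canu's NGA50 over tenfold and its assembly length by a third. Miniasm will run on both read sets, followed by polishing, since early correction can fragment its contigs too. Selection will rest on contiguity, base accuracy and length relative to 140 Mb. Because evidence is scant and small or simulated benchmarks can misrank pipelines, all comparisons will use the complete fly data.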